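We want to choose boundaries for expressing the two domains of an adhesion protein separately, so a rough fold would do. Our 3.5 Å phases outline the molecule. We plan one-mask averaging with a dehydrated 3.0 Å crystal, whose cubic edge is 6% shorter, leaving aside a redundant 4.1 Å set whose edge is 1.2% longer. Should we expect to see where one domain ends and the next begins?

Reply: You hope to locate a joint using a method that assumes there isn't one. When two poses of an articulated object are laid over each other as solid bodies, some regions land on the wrong neighbours, and their average belongs to neither pose.

Your two crystals may hold two such poses, because that much shrinkage can accompany domain rotation. This is the probable reason, on limited evidence, that averaging across it can fail. I would be prepared for fragmented density, in which a false break could pass for a linker and lead you to cut a construct through a folded domain.

Bring back the 4.1 Å set and average with it first. With so crude a mask, the nearer cell is the better bet even if its resolution and Rmerge look worse. Apply density modification, draw the mask around provisional helices, and refine an operator starting close to identity. A good outcome is enough secondary structure to assign domains and dock homologues roughly. One domain may stay poor, and you are unlikely to see side chains.

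For boundaries at the residue level, carve out each domain's improved density and place the pieces independently in the 3.0 Å data by molecular replacement. Calculate phases from both, and choose your construct ends once that map lets you build both domains.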